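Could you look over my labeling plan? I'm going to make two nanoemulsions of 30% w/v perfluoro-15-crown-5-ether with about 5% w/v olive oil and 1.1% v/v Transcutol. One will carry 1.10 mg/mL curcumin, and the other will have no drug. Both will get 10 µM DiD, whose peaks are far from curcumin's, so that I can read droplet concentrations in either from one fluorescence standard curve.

In this composition, DiD can be dimmer with curcumin despite the distant peaks, so a shared curve could underestimate your loaded droplets. DiR stays comparably bright, although the evidence for both dyes is slim.

Make loaded and drug-free emulsions on the same day from one dye stock, at least in duplicate, keeping everything else identical, including storage. Read them together, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Use DiR, and share a curve only if the ratio of loaded to drug-free signal is 1 within batch variation.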